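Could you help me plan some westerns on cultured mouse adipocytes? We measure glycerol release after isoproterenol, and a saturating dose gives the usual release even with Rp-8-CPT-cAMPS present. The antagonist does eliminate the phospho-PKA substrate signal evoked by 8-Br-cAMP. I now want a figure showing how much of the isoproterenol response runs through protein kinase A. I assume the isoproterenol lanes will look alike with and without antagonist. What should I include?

Plan for the antagonist to remove part of the isoproterenol signal. Your western pools many substrates across the cell, whereas maximal glycerol release may require only a fraction of the available PKA activity. Bands can therefore fade while release holds steady. This expectation comes from limited work in vascular smooth muscle, so use these steps to test it in adipocytes.

1. Measure cAMP, phosphorylation and glycerol over the same isoproterenol concentrations. Judge reserve separately for each. If release turns out to have little reserve, it may follow the blot closely.

2. Give the most care to the direct blot comparison. Adjust 8-Br-cAMP to match the phosphorylation produced by isoproterenol, then run both with and without antagonist, alongside basal lanes. After correcting for loading, calculate 1 − (increase above basal with antagonist)/(increase above basal without it). Expect a value near one for the analog and an intermediate value for isoproterenol.

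3. Repeat with H89, which competes with ATP and may rank the two stimuli the other way round. Because it also inhibits other kinases, confirm with the peptide inhibitor PKI and its inactive control. Check by blot that PKI actually got in, as permeant versions can fail.

4. Fit complete glycerol curves under each inhibitor, and report both maximum and potency. For this stimulatory response, use ΔpEC50, the control value minus the inhibited value. The fold shift is 10^ΔpEC50. The antagonist may move the curve a few fold without affecting your saturating dose, while H89 and PKI may lower the plateau.

5. Partly inhibit adenylyl cyclase at submaximal isoproterenol. With well-mixed cAMP roughly proportional to dose, a remaining fraction f predicts a 1/f shift, so leaving a quarter predicts fourfold. An unmoved curve suggests locally saturated sites, although it does not measure them. Check for resistant cyclase by confirming that cAMP and bands decline, and by testing whether a receptor producing less cAMP is easier to inhibit.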